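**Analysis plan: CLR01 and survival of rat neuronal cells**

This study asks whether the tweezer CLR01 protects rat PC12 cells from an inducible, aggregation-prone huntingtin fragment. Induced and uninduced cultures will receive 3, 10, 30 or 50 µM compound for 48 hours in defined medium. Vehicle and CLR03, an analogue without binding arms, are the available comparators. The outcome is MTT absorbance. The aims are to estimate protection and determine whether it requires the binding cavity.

**Eligible doses.** Each compound will first be titrated in uninduced cultures at the study's density, medium and duration, with extra points between 15 and 50 µM. Its ceiling will be the highest dose keeping MTT and nuclear counts at 90% of vehicle or better.

**Rationale.** CLR03 can be more toxic than CLR01. In serum-free human fibroblasts, it can reduce 24-hour viability above 16.7 µM, while CLR01 is tolerated to 50 µM. That threshold is tentative and may not transfer to rat cells. Automatic pairing could count harm from CLR03 as protection by CLR01.

**Contrasts.** Specificity will be assessed at equal concentrations within both ceilings, including all four if they qualify. Higher CLR01 doses will be compared with vehicle, with uninduced viability reported alongside. Protection confined to those doses will be labelled untested for cavity dependence.

**Quality checks.** If CLR03 lowers both absorbance and cell number, the comparison will be repeated at a lower dose. Neither per-cell normalization nor added serum will substitute for this. New batches will be titrated again.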